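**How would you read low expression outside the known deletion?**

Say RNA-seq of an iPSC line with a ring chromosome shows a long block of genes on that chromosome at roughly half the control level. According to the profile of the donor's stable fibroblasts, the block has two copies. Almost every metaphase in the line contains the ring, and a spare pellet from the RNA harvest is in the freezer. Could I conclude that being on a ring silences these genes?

The usual first move is to overlay the donor's breakpoints, see that the block is outside the deletion, and call the effect regulatory. That assumes your line still has two copies there. In iPSCs, a ring chromosome can acquire further losses and gains despite stable fibroblasts and a ring in nearly every spread. Banding can greatly understate those changes, so missing DNA remains a possible explanation.

Your spare pellet is the key, because it represents the cells that supplied the RNA.

1. Extract its DNA and run a copy-number array, ideally CGH with SNP probes. Do the same for any other lines in the comparison, since even sibling clones can differ.

2. Set the result beside the donor profile and at least 25–50 banded metaphases. Check the block, the original deletion and the rest of that chromosome. Then scan the other chromosomes, as trisomy 12 or 17 can arise.

3. Calculate the block's mean copy number from its log2 ratio L, using C = 2 × 2^L. This requires a calibrated signal and a two-copy reference. Ratios of 0, −0.42 and −1 correspond to about 2, 1.5 and 1 copies. These averages do not tell you which cells are affected.

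4. If this block is all you care about, you can start with digital PCR or qPCR instead. Compare pellet and donor DNA at the block, the known deletion and a reference on another chromosome.

5. If the samples differ, use a SNP array and interphase FISH to separate segmental change, loss of the whole ring, and isodisomy, in which a second copy of the normal homologue replaces it.

If the harvest matches the donor, keep the breakpoints and pursue silencing as a hypothesis. If the block is near one copy, dosage could account for the reduced expression, so withhold the silencing claim and first try relabelling the line from its own array, or repeat the experiment in a verified clone.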